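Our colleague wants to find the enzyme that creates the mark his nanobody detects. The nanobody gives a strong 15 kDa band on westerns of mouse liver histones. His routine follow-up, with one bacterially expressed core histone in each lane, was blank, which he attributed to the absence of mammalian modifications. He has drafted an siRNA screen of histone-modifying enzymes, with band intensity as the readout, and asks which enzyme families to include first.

Any enzyme shortlist drawn up now could send him after a mark that does not exist. His liver lane contains overlapping histones that may pair up again during blotting, whereas his recombinant lanes offer no partners. A nanobody specific for the H2A–H2B dimer would explain both observations. Before ordering siRNAs, he should blot H2A with H2B, H3 with H4, and all four, alongside matching amounts of each alone. If only mixtures react, he should verify the dependence by soluble-partner overlay and ELISA. Modifications become the priority once assembled complexes also fail.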